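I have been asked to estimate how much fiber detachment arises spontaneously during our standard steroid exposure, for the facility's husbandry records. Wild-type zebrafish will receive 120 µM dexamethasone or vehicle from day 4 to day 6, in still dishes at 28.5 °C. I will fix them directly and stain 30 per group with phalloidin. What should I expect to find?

I would be examining animals at rest, which can conceal anything that matters only during activity. I remember that a peptide which loosens sodium channels from their anchors looks ineffective until neurons are sensitized, probably because anchoring only then becomes limiting. My larvae may well carry a concealed weakness too, the kind that an hour of swimming at 39 °C turns into visible detachment.

But that would mislead me only if I were estimating fragility. The records ask what actually tears during standard exposure, and a weak fiber that stays attached rightly counts as attached.

I expect little or no detachment in either group. I will anesthetize straight from the dishes, fix overnight for at least 18 hours, count blind, and enter the result as spontaneous detachment at 28.5 °C.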